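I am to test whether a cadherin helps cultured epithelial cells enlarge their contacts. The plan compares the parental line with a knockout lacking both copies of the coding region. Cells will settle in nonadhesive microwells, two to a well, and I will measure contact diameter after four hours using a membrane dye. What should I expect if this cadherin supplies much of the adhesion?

Incomplete depletion needn't trouble me, since the coding region is gone. Removing an adhesion protein from every cell does remind me of a trap, though. Where alternatives compete, weakening them all can preserve the outcome. Fly cone cells can swap neighbors normally after uniform loss of an adhesion protein, yet fail when only some cells lose it, probably because rival junctions become unbalanced. Detecting that takes mosaics scored by position.

But such masking needs a rival junction. Each of my wells holds two cells and one contact, with no alternative partner and no surrounding cells. I am measuring the size of that contact directly.

I therefore expect smaller contacts, or fewer pairs adhering, in the knockout. I'll compare knockout pairs with parental pairs at four hours, as planned.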